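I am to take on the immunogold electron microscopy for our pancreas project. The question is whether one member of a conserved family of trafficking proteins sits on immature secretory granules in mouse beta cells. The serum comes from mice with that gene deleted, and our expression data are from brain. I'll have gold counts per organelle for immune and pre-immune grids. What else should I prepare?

I need target-null islets, processed identically. Gold on the right granule could mark a paralog, and blank pre-immune grids wouldn't exclude that. I can't rely on host tolerance, since knockout-raised GGA3 serum binds the host's GGA1 on blots. For my family and fixed sections, only testing will tell. I'll also blot sorted beta cells beside brain for each relative, with purified standards, because a scarce target might account for hardly any gold. I'll assign the protein to granules only if labeling disappears in null cells whose paralog levels are unchanged.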